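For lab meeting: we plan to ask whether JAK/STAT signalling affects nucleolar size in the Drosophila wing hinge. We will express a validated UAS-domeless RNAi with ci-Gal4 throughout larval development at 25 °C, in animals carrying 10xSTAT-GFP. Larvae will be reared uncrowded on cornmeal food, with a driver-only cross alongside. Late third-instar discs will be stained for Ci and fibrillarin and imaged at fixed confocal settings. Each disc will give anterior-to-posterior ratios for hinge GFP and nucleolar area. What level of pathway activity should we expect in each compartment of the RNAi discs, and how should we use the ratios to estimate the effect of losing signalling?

We start with the anterior compartment, where ci-Gal4 is active. Domeless knockdown should lower hinge STAT activity substantially, although RNAi is unlikely to abolish it. GFP persistence matters little after knockdown throughout larval life. Ci staining marks the boundary, and the driver-only cross accounts for Gal4 effects and natural differences between the anterior and posterior hinge.

It is tempting to call the posterior wild type, since the RNAi should not spread there. But Unpaired ligands are secreted, and Domeless binds and internalises them. Removing anterior receptor could leave more ligand to reach posterior cells, especially near the boundary. We are also impairing growth in a large part of the disc for days. That can induce stress signals, including Unpaired itself, and can slow growth in the neighbouring compartment. Posterior STAT activity could therefore be normal or raised, and posterior nucleoli could shift in either direction. We cannot predict the size of these effects from the design.

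Now we look at what that does to a ratio. If posterior nucleoli enlarge, the anterior-to-posterior ratio falls even with no anterior change. If both compartments' nucleoli shrink, the ratio hides a real effect. Dividing by the driver-only ratio removes normal asymmetry, but leaves both errors intact. Fortunately, we already have control discs and fixed imaging settings, so we can examine each compartment separately, and nucleolar area does not need an internal intensity standard.

We should expect reduced anterior activity and treat posterior activity as something to measure. Our main estimate should compare anterior hinge nucleolar area in RNAi discs with the same region in stage-matched driver-only discs, with animals as replicates and anterior GFP showing the degree of knockdown. We make the same comparison for posterior GFP and nucleoli, and use control-normalised ratios as effect estimates only if both are convincingly unchanged. Otherwise, the ratios carry a real risk of exaggerating or masking the effect of reduced signalling.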